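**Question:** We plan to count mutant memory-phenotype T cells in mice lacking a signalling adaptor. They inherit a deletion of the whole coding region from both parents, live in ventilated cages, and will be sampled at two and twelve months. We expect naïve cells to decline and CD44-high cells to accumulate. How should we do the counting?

**Best answer:** One subset thriving while another fades can mean that fitter, unaltered cells are taking over. In CD4-Cre knockouts, for example, the rare T cells that miss deletion can expand during lymphopenia, become CD44-high and be miscounted as mutant memory cells. That requires some cells with a working gene to start from. Your mice inherited no intact copy, so every T cell is mutant.

Ordinary flow cytometry will do. Count viable splenocytes, stain for CD3, CD4, CD8, CD44 and CD62L, and multiply each subset's fraction of live cells by the total. Compare with age-matched controls, and report the CD44-high counts directly as mutant cells.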